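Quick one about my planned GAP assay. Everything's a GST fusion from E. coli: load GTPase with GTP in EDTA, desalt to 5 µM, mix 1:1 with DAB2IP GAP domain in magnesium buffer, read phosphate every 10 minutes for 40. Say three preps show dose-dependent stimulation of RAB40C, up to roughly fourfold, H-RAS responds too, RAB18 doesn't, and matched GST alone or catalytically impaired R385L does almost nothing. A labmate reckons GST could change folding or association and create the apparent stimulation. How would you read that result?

Let's ask what GST would have to do to produce this pattern. If the tag stimulated hydrolysis itself, we would see that with GST alone. If the fusion stabilised RAB40C or changed its association nonspecifically, R385L should do much the same. Both do almost nothing, so the effect depends on the GAP's catalytic function.

GST does dimerise, so could it tether an active GAP to a poor substrate? We would need substantial subunit exchange between separately purified, stable dimers within 40 minutes, which is unlikely. RAB18 also carries the tag and does not respond, arguing against indiscriminate stimulation by proximity.

We might also suspect contaminating phosphate or a bacterial phosphatase, since we have at most about 2.5 µM bound GTP after mixing. But that contamination should also appear with RAB18, and probably with similarly purified R385L.

We should therefore read this as real, selective GAP activity of the DAB2IP domain towards RAB40C in vitro, reaching roughly fourfold and depending on R385, with H-RAS confirming that the assay works. Removing GST is not necessary for that conclusion. Whether full-length DAB2IP regulates RAB40C in cells is a separate question.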